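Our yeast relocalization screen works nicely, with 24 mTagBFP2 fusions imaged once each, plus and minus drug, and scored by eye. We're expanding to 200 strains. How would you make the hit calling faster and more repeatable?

Build the new strains with GFP if you can. In budding yeast, mTagBFP2 fusions can show a spurious plasma membrane ring that comes and goes between experiments, mimicking a drug response. Internal patterns often remain usable, and a ring could be real. Retest surface hits with GFP in an otherwise identical construct, imaging both versions with and without drug on three separate days. Accept only those that reproduce with GFP.

Then automate a per-cell measurement, rank strains by their drug response, and inspect only the top candidates by eye. Your 24 strains, once repeated, make a good test set.

1. Image in 96-well glass-bottom plates coated with concanavalin A, using autofocus and fixed settings. Put drug and vehicle wells side by side, and stagger additions to match exposure times.
2. Include a known responder, a nonresponder and the untagged parent on every plate. The parent, with and without drug, sets your detection limit but cannot reveal tag artifacts.
3. Segment from brightfield with Cellpose or YeaZ, so relocalization cannot alter the outlines. Aim for 100 to 200 cells per well, excluding dead cells, which often glow blue.
4. Measure background-subtracted intensity, pixel coefficient of variation and puncta count in CellProfiler, scoring rings separately. Tracking total brightness helps separate expression changes from movement.
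5. Calculate drug minus vehicle from well medians, then convert to robust z-scores. Start with an absolute cutoff of 3, tune it on the rechecked 24, and lock it.
6. Run two independent cultures per strain on different days, review shuffled, unlabeled montages of the hits, and retest them from fresh colonies.

If simple features miss patterns you can see, train a classifier in CellProfiler Analyst. Flag very dim strains as unscorable and retag important ones with mNeonGreen, so they don't become false negatives.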